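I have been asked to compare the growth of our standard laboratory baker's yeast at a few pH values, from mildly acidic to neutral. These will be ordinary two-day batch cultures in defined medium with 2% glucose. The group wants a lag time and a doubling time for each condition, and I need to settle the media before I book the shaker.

My labels have to stay true for two days. With ammonium sulfate alone, the cells will take the medium to roughly pH 3.5. If I fight that with buffer, I create a long lag at pH 7, even with only 35 mM citrate-phosphate, and lag is one of the things I am measuring. Switching to unbuffered urea would also delay growth badly.

So I'll use ammonium sulfate and urea together, at 2.5 g/L each, which gives normal growth and needs only one-tenth-strength citrate-phosphate. The rest is 20 g/L glucose, our drop-out mix and 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate.

For Na₂HPO₄ and citric acid respectively, I need 9.4 and 5.3 mM at pH 4.6, 11.6 and 4.2 mM at pH 5.6, and 16.5 and 1.8 mM at pH 7.0. I'll make the final adjustment with either component and then filter, as autoclaving would decompose the urea.

I should expect the acidic flasks to slip a tenth or two and the neutral ones up to half a unit. I'll run the whole series this way and put the final pH beside every result.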